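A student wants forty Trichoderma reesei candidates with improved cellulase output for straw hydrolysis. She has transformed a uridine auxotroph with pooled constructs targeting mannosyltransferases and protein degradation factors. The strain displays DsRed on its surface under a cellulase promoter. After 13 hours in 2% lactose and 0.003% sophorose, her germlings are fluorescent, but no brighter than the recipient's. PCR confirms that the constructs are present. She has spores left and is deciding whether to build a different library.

**Question 1. Does her measurement justify starting over?**

It does not. A 13-hour germling screen suits transcription-factor libraries, whereas glycosylation and degradation probably become limiting only after secretion intensifies. Her pool may hold hypersecretors whose advantage has yet to appear. She should examine it after several days of induction.

**Question 2. How can she sort a culture that old, given that it is mycelial and its reporter is on the surface?**

She can convert it to protoplasts, which keep usable DsRed fluorescence despite losing their walls.

Treating the parent identically, she grows fresh spores for 24 hours at 28 °C in minimal medium containing 2% glucose. She passes one-tenth volume into minimal medium containing 2% microcrystalline cellulose and shakes it for 72 hours at 160 rpm. She then incubates the collected hyphae at 30 °C in stabilized buffer with lysing enzymes at 10 mg/mL and cellulase at 1 mg/mL until protoplasts are plentiful.

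After filtering away cellulose and hyphae, she runs them in about 1 M sorbitol at low pressure. If the library shows no tail beyond the parent, she tries a longer induction. Otherwise she sorts about 120 of the brightest, since only around one in three will survive. Each goes into its own well of minimal medium with 2% glucose and 1 M sorbitol. After 96 hours of gentle shaking at 28 °C, she spots 10 µL on potato dextrose agar to obtain spores.

**Question 3. What would show that she has succeeded?**

She needs higher endoglucanase activity in flasks around the fifth day of induction, because the fluorescence could come from unsecreted protein. She divides activity by mycelial protein, as residual cellulose corrupts dry weight, and compares against a marker-matched parent, as the auxotroph may underproduce. Enrichment by this sort is not established, so she also assays random transformants. Even success would not prove that timing was responsible or that 72 hours is best, because she has also changed the inducer and the cell form.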